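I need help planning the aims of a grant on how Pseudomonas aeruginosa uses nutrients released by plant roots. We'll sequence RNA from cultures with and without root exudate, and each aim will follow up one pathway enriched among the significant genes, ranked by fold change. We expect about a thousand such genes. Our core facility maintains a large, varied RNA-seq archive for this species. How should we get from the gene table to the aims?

Before choosing aims, score every gene's usual variability in the archive, accounting for mean expression. In Pseudomonas aeruginosa, significant genes with higher variability change more, so your ranking partly reflects their general habits. This skews enrichment toward variable pathways in Mycobacterium tuberculosis, though you'll need to check that consequence in your species.

If variability and absolute log fold change correlate positively in your table, regress out variability and show both enrichment results in the proposal. Neither is known to be more correct. Budget independent validation for pathways that emerge, and leave those that fade eligible as aims.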